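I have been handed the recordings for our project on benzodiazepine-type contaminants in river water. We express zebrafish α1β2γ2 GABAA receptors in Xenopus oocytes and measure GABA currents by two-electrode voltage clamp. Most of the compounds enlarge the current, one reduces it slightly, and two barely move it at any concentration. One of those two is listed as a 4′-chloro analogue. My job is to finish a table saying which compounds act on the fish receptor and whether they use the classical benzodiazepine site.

The usual approach would be to challenge the potentiators with flumazenil and mark the flat compounds inactive. But a flat curve is a net effect, and potentiation at the classical site could be cancelling inhibition elsewhere. The 4′ halogen makes me especially suspicious. Diazepam competition alone would not settle it, since inhibition elsewhere would resemble antagonism.

So my priority is full curves, roughly 1–3000 nM, with and without 3 µM flumazenil, for both flat compounds and the inhibitor. I can screen the potentiators with flumazenil near their EC50 and EC80, expanding to full curves if activity remains.

I will use GABA near EC10, pre-apply compound and flumazenil, and confirm that flumazenil abolishes diazepam potentiation at this receptor. Where washout is poor, I will take fresh oocytes. At each concentration I need two ratios, both corrected against time-matched controls so that rundown cannot pass for inhibition:

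A = I(GABA + compound) / I(GABA)

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil)

After at least four independent experiments, I will accept inhibition if it is concentration-dependent and its plateau's confidence interval excludes 1.

If A is flat and B falls, I will write "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If both are flat, I will report no detectable modulation under these conditions, then test for silent binding by diazepam competition. If both fall similarly, inhibition is independent of the classical site. If A rises and B stays at 1, potentiation depends on that site. If both rise, I will add more flumazenil, which should suppress the response if the compound was simply outcompeting it.

The evidence for masking is thin and may not carry over to fish. I can check any case using receptors without a functional benzodiazepine site, where inhibition should appear without flumazenil.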